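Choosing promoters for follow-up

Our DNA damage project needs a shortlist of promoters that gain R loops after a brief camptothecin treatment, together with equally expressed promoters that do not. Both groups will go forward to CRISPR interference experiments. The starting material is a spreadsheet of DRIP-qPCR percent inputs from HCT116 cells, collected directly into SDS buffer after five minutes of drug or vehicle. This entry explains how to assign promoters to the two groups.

These values arise from hybrids that survive extraction and then bind the antibody. When SDS hits cells still containing camptothecin, trapped Top1 leaves lasting nicks, and nearby hybrids probably unravel. A responsive promoter can consequently look unchanged and end up among the negative controls.

1. Treat flat entries in the spreadsheet as unresolved. No rescaling can recover the missing hybrids.
2. Repeat the treatment, wash with PBS, and allow 15 minutes in warm medium without drug before SDS/proteinase K lysis. This lets Top1 religate and is what makes the grouping meaningful. Time vehicle dishes identically.
3. Include a hybrid-containing spike-in ahead of the pulldown to control for capture. Express each percent input relative to the spike-in's, then take treated over vehicle.
4. Shortlist promoters whose new ratios reproducibly exceed one. Comparison with immediate lysis shows whether recovery helps here, which is worth checking because the evidence covers few loci.
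5. Verify proposed nonresponders by R-ChIP, the chromatin immunoprecipitation of inactive RNase H1, crosslinking as treatment ends. A fleeting gain could have decayed during recovery.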